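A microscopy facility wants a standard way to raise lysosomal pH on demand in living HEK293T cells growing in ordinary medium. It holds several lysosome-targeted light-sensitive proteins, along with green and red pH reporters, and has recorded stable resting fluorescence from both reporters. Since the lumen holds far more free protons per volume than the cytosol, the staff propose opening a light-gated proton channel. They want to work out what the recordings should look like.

Start with what sets the signal. A reporter follows luminal pH, which reflects competing proton flows:

β × dpH/dt = L + C − P

Here β is buffering capacity, L is the resting leak, C is efflux through the added channel and P is V-ATPase pumping, all per unit luminal volume. At rest, C is zero and P equals L. If light changes pumping by ΔP and the resting leak stays similar, then initially:

dpH/dt = (C − ΔP)/β

The proposal assumes that ΔP is negligible. However, the pump works against a voltage, and ChR2 passes other cations as well as protons. Their exit could relieve that voltage and make ΔP exceed C. This explanation is unproven, but ChR2 does acidify HEK293T lysosomes. Blocking the pump with bafilomycin A1 removes ΔP, and ChR2 then alkalinises them.

Permeability therefore cannot give the sign, and the tool must be chosen by its measured net effect. For a rise without inhibitors, that tool is the chloride pump NpHR3.0.

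1. Express mCherry-tagged lysosomal NpHR3.0 together with lysosomal pHluorin. Prepare controls with only the tag and reporter.
2. Image with dim 488 nm light, and average the background-subtracted baseline to get F0.
3. Stimulate at 594 nm and plot background-subtracted F divided by F0. Because acid quenches pHluorin, the ratio should climb over one to three minutes.
4. Reduce power to the lowest level giving a clear climb while equally illuminated controls remain flat.
5. To check ChR2 itself, load 10 µg/ml pHrodo Red dextran for six hours and chase for one, since imaging pHluorin would open the channel. Stimulate at 488 nm. Brightening now means acidification, and reversal with bafilomycin implicates V-ATPase.

These directions rest on few replicates in one cell line, so confirm them locally. F/F0 gives only relative change, and converting it to pH requires calibration.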